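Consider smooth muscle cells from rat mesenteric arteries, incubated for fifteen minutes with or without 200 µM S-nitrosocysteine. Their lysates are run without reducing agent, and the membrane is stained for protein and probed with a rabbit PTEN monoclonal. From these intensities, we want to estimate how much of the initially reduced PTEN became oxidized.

Let f be the oxidized fraction and e its relative detection efficiency. After total-protein normalization, the reduced signal is R = k(1 − f) and the oxidized signal is kef, where k reflects PTEN abundance.

The conventional ratio equals ef/(ef + 1 − f). S-nitrosocysteine can make e small, pushing this below f. However, R is independent of e, so with constant k, **percent lost = 100 × (1 − R_treated/R_untreated)**.

In split lysates, DTT should equalize treated and untreated signals, confirming constant k. Failure of working ascorbate to restore signal suggests a disulfide. This estimate is uncalibrated, and each antibody needs testing.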